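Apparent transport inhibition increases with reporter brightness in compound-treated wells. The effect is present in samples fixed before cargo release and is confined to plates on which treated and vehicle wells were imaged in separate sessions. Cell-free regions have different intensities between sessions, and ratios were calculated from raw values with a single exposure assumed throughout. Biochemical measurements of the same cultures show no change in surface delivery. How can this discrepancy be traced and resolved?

The apparent inhibition is almost certainly an imaging artefact, because it precedes cargo release, tracks imaging session and is absent biochemically. Uncorrected background contributes more to the ratio in dim cells than in bright ones, creating a brightness trend, while differences in exposure rescale the ratio between sessions.

To trace it, check the original metadata for exposure, illumination power, gain and binning in each channel. Plot surface against total intensity for the pre-release samples from each session. Shifted intercepts suggest background differences, different slopes suggest exposure or gain, and a plateau suggests saturation. The quickest direct test is to reimage treated and vehicle wells from one affected plate together.

For existing images, subtract local cell-free background from each channel, divide by the actual exposure, exclude saturated cells and recalculate the ratios. Pre-release values should then agree between treatments across the brightness range. Changes in gain or illumination need a reference imaged in both sessions. Without one, treatment and session cannot be separated, so rely on the plates imaged together or repeat the experiment.

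In future, interleave treated and vehicle wells in one session with fixed settings, including pre-release and untransfected controls on every plate. If the corrected curves overlap, report no detectable effect on transport under these conditions.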